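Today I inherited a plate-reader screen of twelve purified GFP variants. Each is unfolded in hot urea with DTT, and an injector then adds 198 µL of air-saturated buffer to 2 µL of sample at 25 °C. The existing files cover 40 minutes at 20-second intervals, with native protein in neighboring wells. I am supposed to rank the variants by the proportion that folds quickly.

Forty minutes worries me. Some 10–20% of the recovery could come from immature protein refolding and then maturing, at around 0.02 min⁻¹ for GFP. Lumping that with slow folding could scramble my ranking.

I'll rerun with paired wells, denaturing one sample of every variant with 5 mM dithionite and injecting dithionite-free buffer into both. A single rising exponential fitted to the reduced sample gives kmat. I can't share one value, because variants differ about tenfold.

I'll keep the sampling interval, limit evaporation and read for five maturation half-times, perhaps six hours. After correcting bleaching against the native wells, I'll fit unreduced samples to F = Σ Ai[1 − exp(−ki·t)], using three free rates where justified.

Wherever k3 matches kmat, I'll exclude A3 and rank by A1/(A1 + A2). Mismatches need checking for aggregation or trapped intermediates. If kmat crowds k2, I'll fix k3 at kmat and mark that rank tentative. Rate agreement is only circumstantial, so I'll see whether excluding oxygen removes the leaders' third phase.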